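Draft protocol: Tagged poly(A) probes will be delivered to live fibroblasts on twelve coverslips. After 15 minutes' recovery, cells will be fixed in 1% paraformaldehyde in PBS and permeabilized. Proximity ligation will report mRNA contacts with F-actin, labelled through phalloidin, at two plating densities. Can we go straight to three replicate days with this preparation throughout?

Comments: Committing every replicate to a standard RNA fixative is risky when the readout also depends on a protein, since any loss of detection recurs each day. For antibody-labelled vimentin, paraformaldehyde gives less ligation signal than methanol and acetone despite similar staining, possibly because it crosslinks.

That choice only costs you if the protein's label works better with another fixative. Yours is phalloidin, whose binding methanol disrupts. Fixing for the protein therefore means paraformaldehyde here, and your schedule can stand.

1. On each day, process both densities together, with your routine assay controls.
2. After recovery, fix in 1% paraformaldehyde in PBS for 10 minutes.
3. Permeabilize in 0.2% Triton X-100 for 5 minutes, then label and ligate.
4. Divide puncta by probe volume in whole-cell stacks, and compare densities across the three days.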